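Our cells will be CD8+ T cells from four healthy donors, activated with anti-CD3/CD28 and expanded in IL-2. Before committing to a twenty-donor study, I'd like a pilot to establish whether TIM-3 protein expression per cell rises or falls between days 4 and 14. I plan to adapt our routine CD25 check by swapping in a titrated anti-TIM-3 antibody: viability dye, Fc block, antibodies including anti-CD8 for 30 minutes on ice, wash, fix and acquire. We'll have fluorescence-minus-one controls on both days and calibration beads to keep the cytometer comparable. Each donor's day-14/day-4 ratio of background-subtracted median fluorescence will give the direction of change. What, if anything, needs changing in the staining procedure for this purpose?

The quantity wanted is TIM-3 protein per cell, so the stain must report a comparable share of that protein on days 4 and 14.

Instrument drift is covered by the beads, and dead cells by the viability dye. Day-4 blasts will probably be larger and more autofluorescent than day-14 cells, but each day's fluorescence-minus-one control supplies the appropriate background. Titration addresses limiting antibody, and within-donor ratios remove baseline differences between donors.

The remaining issue is access. Antibody applied to intact cells on ice, before fixation, labels only the surface. That suits a routine CD25 check, but TIM-3 also occupies intracellular compartments, and its surface level depends on delivery, internalisation and shedding by ADAM proteases. These processes respond to activation, which is precisely what differs between a recently stimulated blast and a cell expanded for two weeks. The surface fraction therefore cannot be assumed constant.

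This could reverse the answer. As an illustration, a cell with 100 units of TIM-3 and 30% on its surface reads 30, whereas a later cell with 60 units and 80% on its surface reads 48. The ratio shows a 60% rise although the protein has fallen by 40%. Whether such a shift occurs here is unknown, but none of the planned controls would reveal it, and twenty donors would simply reproduce the bias.

The procedure should therefore be changed to stain total TIM-3. Keep the viability dye, Fc block and surface anti-CD8 step, then wash, fix, permeabilise and add anti-TIM-3, so that it reaches both surface and internal protein. Use a clone that recognises fixed TIM-3, titrated again under these conditions, and take the fluorescence-minus-one controls through the same processing. Each donor's day-14/day-4 ratio should then be calculated from this total signal.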